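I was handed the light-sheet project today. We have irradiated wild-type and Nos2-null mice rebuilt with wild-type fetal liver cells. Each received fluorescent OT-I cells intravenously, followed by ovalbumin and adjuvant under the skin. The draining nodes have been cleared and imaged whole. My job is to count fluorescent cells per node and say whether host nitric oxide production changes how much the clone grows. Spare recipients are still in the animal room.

Even perfect segmentation only tells me how many cells are present, and that depends on arrival as well as division. Fetal liver recipients are still irradiated hosts. Irradiation combined with iNOS deficiency can stop inflamed nodes from trapping lymphocytes, so a sparse image could hide stronger proliferation. Normal swelling in ordinary knockouts would not reassure me.

I therefore need unimmunized animals of each chimera type, plus unirradiated mice of both genotypes with and without immunization. Since my images omit unlabelled lymphocytes, I will dissociate matching nodes from parallel animals, taken before effectors exit.

For each group, I will calculate the immunized-to-unimmunized ratio of geometric mean counts, first for all cells and then for bystanders. Fitting log counts with a group-by-immunization interaction will give me confidence intervals on differences in swelling.

If the ratios agree, I can interpret the OT-I counts alongside those from intact mice. If only the null chimeras sit near one, I must leave the stromal question open. The defect is thinly documented and its mechanism untested, so I will let these controls decide.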